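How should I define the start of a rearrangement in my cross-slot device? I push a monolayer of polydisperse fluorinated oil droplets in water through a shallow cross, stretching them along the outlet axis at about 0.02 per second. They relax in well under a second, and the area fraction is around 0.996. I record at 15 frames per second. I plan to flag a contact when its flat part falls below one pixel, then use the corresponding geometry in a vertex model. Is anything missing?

Your 0.02 per second describes the whole packing, and it sets no speed limit on a single contact. The strain per frame is tiny, yet a contact can retain a flat part about as long as a water junction is wide and be gone in the next image. Adhesion is not required. Your detector could miss these events, and your model would yield too late.

Start with a flat length of one junction width, then calibrate as follows.

1. Find swaps from changes in neighbors and trace many of them backward. Record flat length, junction width and junction center separation. **Use the onset of rapid collapse as the threshold**, and test it at other camera speeds and flow rates.

2. Obtain the area fraction φ from the equatorial plane of every recording, along with ρ, the droplet count per area.

3. Join droplet centers into triangles. Each gets an elongation tensor Q, aligned with its long axis, of magnitude ln(aspect ratio)/2. Take the area-weighted mean.

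4. Following the flow, find dQxx/dt and the pure shear rate Vxx. Average each over time, then divide the first by the second to get the reversible fraction f.

5. Fit f = 1 − 0.5 exp[(q−Q*)/λ], where q = sign(Vxx)Qxx, Q* is the yield elongation and λ is the width. Verify that integrating dQxx/dt = fVxx returns your measured elongations. Exclude runs where stretching outpaces relaxation.

6. Simulate your size distribution and strain amplitude quasistatically with several center separation cutoffs ℓ = α√((1−φ)/ρ). Select the α that matches Q*(φ), and check it against step 1.

Touching junctions correspond to α ≈ 2.0, but 4.4 is a better initial guess. It is model dependent and supported by only one emulsion system, which is why you should calibrate. Also keep ℓ√ρ below about 0.3. You would be at 0.28, so even slightly wetter samples call for direct imaging instead.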